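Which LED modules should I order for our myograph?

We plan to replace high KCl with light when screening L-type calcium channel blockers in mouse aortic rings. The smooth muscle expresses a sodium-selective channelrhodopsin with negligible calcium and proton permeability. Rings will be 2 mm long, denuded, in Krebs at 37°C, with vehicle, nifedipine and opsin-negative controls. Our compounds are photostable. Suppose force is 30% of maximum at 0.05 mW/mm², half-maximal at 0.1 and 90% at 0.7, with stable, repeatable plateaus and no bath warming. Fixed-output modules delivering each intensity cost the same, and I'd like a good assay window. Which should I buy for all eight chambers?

The choice depends on whether driving the rings harder would hide the inhibition you want to detect. With a receptor agonist and a competitive antagonist, it could, which is why people often screen near half-maximal stimulation. Here, though, light opens the opsin, sodium entry depolarises the muscle, and your compounds act downstream on the calcium channel. Photons do not compete with them, and many L-type blockers actually bind better when sustained depolarisation favours inactivated channels. At 90% of maximum you are also still short of the force ceiling, in much the same territory as a conventional high KCl contraction.

Next, could brighter light produce force that bypasses L-type channels? That would be a serious concern with a calcium-permeable opsin, but yours passes negligible calcium, and its low proton permeability removes the obvious route to acidification. Sodium loading could bring in some calcium through reverse sodium-calcium exchange, but stable, repeatable plateaus give no hint of progressive loading, and your planned nifedipine control will already expose any resistant component.

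That leaves direct effects of illumination. You have no bath warming, your compounds are photostable, and the opsin-negative rings cover responses to light alone. Nifedipine itself is light-sensitive, particularly in the ultraviolet and violet, but that is a familiar handling matter for one reference compound and a poor reason to shrink the signal for the whole screen.

Meanwhile, the dimmer options have a real cost. Going from 0.05 to 0.1 mW/mm² moves force from 30% to 50%, so in that range differences in ring position or opsin expression will translate readily into scatter between chambers. Near the top of the curve those differences matter less, and you get 1.8 times the half-maximal force against the same transducer noise, for the same price.

Buy the 0.7 mW/mm² modules for all eight chambers and run the controls you have listed. On these numbers, I am confident that they will give you the best window of the three.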